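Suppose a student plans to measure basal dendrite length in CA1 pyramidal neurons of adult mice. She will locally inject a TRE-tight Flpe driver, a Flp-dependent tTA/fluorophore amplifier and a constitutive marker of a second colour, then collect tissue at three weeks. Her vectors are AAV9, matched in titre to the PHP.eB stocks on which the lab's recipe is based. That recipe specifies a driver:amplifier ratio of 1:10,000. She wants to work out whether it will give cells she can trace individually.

Begin with what makes a cell bright. It must receive the amplifier, and Flpe from the driver must switch that amplifier on. If N cells are infected and a fraction f switch on, the number labelled is L = fN. The marker estimates N, so counting both colours gives f = L/N.

With the amplifier fixed, f in CA1 rises and falls with driver dose. A recipe therefore transfers when the relation between dose and f stays the same. That condition fails between CA1 and Purkinje cells, which need about 1:30 with PHP.eB, or 30–300 times more driver, for similar sparseness. A new region accordingly calls for a driver series.

Here the target remains adult mouse CA1, and the one change is to titre-matched AAV9, which behaves much like PHP.eB there. The usual relation applies: 1:10,000–1:1,000 labels up to about a tenth of infected cells, and her mixture lies at the sparse end. She should inject at 1:10,000 as planned and trace the isolated neurons.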